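Virus-like delivery particles can glow faintly in an assay for a tag they don't carry, possibly because their own proteins weakly activate the light-producing enzyme. A particle-free blank misses this, so the tagged cargo is overestimated. In general, a control that omits the whole object cannot tell you which of its properties acted.

**Exercise.**

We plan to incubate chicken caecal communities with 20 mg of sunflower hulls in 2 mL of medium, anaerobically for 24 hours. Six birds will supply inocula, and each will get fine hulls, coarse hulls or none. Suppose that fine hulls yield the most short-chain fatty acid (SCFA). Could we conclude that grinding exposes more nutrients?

**Solution.** Not yet. The hull-free tube lacks solids as well as food, and anything that solids do will be credited to feeding. Nutrients correspond to the tag, and the hull's body to its carrier, so access may be overrated.

Inert glass can modestly raise gut cultures' SCFA, finer beads more so, even after 24 hours in 5% glucose. Laboratories disagree, and for chickens this is only a suspicion. Test washed beads of both hull sizes at 0 to 500 mg per tube. Unlike an assay blank, this control must be fed, so give bead and bead-free tubes equal glucose. Then compare the fine-minus-coarse gaps for beads and hulls at similar surface area.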